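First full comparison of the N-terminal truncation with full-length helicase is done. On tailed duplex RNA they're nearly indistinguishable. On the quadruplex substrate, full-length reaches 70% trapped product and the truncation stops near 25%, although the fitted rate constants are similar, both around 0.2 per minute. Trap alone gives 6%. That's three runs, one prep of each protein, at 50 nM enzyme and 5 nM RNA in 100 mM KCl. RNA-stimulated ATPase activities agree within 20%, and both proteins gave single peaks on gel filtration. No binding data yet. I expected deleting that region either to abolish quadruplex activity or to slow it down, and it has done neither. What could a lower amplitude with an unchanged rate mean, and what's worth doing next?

My best bet is that the N-terminus helps the enzyme engage the quadruplex productively, while the motor works normally once engaged. After subtracting background, you have 64% against 19%, a roughly threefold defect. The duplex, ATPase and gel filtration results argue against a generally poor prep.

There are three explanations worth separating.

- Fewer productive complexes may form. If the reaction is effectively single round, perhaps because the trap captures free enzyme, amplitude reflects the fraction that binds and finishes, while the rate reflects a later step.
- The truncation may handle only one substrate population. Intramolecular and intermolecular quadruplexes can coexist in potassium and give the same duplex, so your 25% could come entirely from the intermolecular form while a stable intramolecular fold stays intact.
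- Both reactions may be stopping on the same clock. If enzyme dies or ATP runs out, 0.2 per minute could describe that decay, hiding slower unwinding. Your initial rates, amplitude times rate constant, do differ threefold.

Start with your existing gels. Intermolecular quadruplex typically runs behind the duplex, is present without protein and diminishes after annealing in lithium. If you have it, plot all three bands as fractions of the whole lane over time, for both proteins and trap alone. Either form could be the resistant one, so see which declines. A flat intramolecular band with the truncation alone would mean the deletion has abolished detectable unfolding of that form after all.

I would then split a truncation reaction at its plateau, around 20 minutes, and add buffer, fresh enzyme, fresh ATP or fresh substrate. Another burst with enzyme points to sequestration or inactivation, while rescue by ATP calls for a regenerating system. If only fresh substrate reacts, again to about 25%, suspect a resistant population, and check whether dilute reannealing changes the bands and amplitude together. Preincubating enzyme for 20 minutes without RNA or trap tests for simple instability.

Next, titrate both proteins from about 10 to 500 nM. An amplitude that climbs towards 70% at a similar rate constant supports weaker binding. Follow that with gel shifts or anisotropy on the quadruplex and a nonfolding mutant with the same tail, keeping RNA below the Kd where possible. If affinities match and extra enzyme doesn't help, the truncation probably binds unproductively or lets go early, and a less stable quadruplex may rescue it.

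Include several points in the first three minutes, because a rate fitted to such a small amplitude is loosely constrained. Before assigning the effect to the domain, repeat the key comparison with a second prep of each protein.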